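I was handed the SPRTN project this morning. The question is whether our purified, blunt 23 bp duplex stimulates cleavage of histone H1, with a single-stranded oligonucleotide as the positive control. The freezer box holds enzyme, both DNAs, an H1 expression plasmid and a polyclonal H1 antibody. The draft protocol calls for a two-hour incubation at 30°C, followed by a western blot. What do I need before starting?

I need to see a very small cut. This duplex should mainly cause a clip of about 2 kDa from H1's C-terminus, leaving something that can blot like intact protein. My positive control would only prove that I can detect deeper cuts.

So I'll put a single Cy5 on a cysteine at the very C-terminus and clear out the free dye. I'll run Tris-Tricine gels, stop before the front leaves, and scan entire lanes before staining. If even the tiniest peptide builds up beyond my no-DNA and no-enzyme controls, I'll call that activation.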